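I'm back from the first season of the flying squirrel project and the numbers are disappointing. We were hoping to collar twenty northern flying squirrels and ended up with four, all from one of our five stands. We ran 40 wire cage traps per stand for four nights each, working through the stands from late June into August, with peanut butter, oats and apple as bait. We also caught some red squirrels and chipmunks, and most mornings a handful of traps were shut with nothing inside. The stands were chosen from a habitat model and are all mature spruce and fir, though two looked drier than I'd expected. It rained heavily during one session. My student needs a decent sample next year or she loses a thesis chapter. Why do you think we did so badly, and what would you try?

My best bet is that you trapped too briefly at a difficult time of year. Northern flying squirrels are often harder to catch in summer, when fungi and other foods are plentiful, and can take several nights to enter unfamiliar traps. Four animals in 800 trap nights is low, but not extraordinary for this species. I'd move to September and October, prebait for five to seven nights with doors wired open, then trap for six to eight. Provide waterproof covers and bedding, and check at dawn, or overnight if it's cold.

Next, some stands may hold few squirrels. Habitat models can miss the moist soil, rotting logs and snags that supply truffles and dens, so the two dry stands are suspect. However, because you trapped them in sequence, you can't separate stand from date. Start at the productive one and look for others like it.

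Third, traps may have been unavailable or poorly placed. Open them near dusk to exclude red squirrels and chipmunks, which probably also caused some empty closures. If any were on the ground, mount them firmly on trunks about 1.5 m up, and test the triggers and door locks. Your bait is standard, and one wet session can't explain four empty stands.

The quickest test is to put five or so baited cameras in every stand simultaneously for two weeks, this autumn if possible, with some facing traps wired open. Visits without entry suggest wariness, and ready entry points to your earlier timing or trap mechanisms. No flying squirrels suggests a poor stand, though cameras can miss one species while readily recording others. That varies with species and setup, so first check that yours regularly pick them up in the productive stand.

At this year's rate, twenty animals would take about 4,000 trap nights, or 800 at your best stand's rate, so budget around 2,000 in confirmed stands. If your student needs summer tracking data, trap in spring and allow extra time. Agree now on a date when, with fewer than ten collared, she switches the chapter to camera occupancy across more stands.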